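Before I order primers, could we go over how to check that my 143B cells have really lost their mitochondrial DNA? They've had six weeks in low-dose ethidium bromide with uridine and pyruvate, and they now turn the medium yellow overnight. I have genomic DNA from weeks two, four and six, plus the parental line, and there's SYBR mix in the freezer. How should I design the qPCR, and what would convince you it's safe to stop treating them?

I'd run two or three mitochondrial amplicons against a single-copy nuclear gene, and call the cells rho-zero only once the signal stays absent off the drug. Yellow medium is encouraging, but partly depleted cells do that too.

Choose well-separated targets, such as MT-ND1, MT-ND4 and the D-loop, so a deletion can't fool you, with B2M as the reference. Aim for 80 to 150 bp products and primer melting temperatures near 60°C. Check even published pairs in Primer-BLAST, because nuclear copies of mitochondrial sequence can give a stubborn false positive.

Run triplicates with 10 ng DNA and 300 nM primers for 40 cycles, followed by a melt curve. Include all your time points, no-template controls and, if you can borrow some, established rho-zero DNA. A tenfold parental dilution series will give you the efficiency (aim for 90 to 110%) and detection limit. Pipette parental DNA last, since tiny carryover looks like residual mtDNA. Normalise to B2M and express each sample relative to parental.

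I'd want week six to show a normal B2M Ct, with every mitochondrial target undetectable or at rho-zero background, below roughly 0.01 copies per cell. If levels are still falling, treat for another two weeks. A low plateau could be nuclear copies or a few cells retaining mtDNA, and withdrawal will distinguish them, since only real mtDNA rebounds.

Once you reach background, freeze some vials, keep one flask on ethidium bromide as insurance, and grow another without it for three to four weeks, still with 50 µg/ml uridine and 1 mM pyruvate. No rebound on repeat qPCR, plus failure to grow without uridine, would convince me. Use dialysed serum for that test, with parental cells alongside. If mtDNA returns, clone the treated culture by limiting dilution and screen the clones the same way.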